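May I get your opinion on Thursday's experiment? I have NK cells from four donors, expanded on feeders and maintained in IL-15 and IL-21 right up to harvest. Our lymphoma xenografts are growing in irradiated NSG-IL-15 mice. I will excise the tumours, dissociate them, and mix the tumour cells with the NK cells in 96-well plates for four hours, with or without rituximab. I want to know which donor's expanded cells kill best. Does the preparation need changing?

You can keep your preparation as it is. I would advise differently if these NK cells were being injected into the irradiated IL-15 mice, because freshly stimulated cells can cause acute weight loss that differs by donor. In that setting, withdrawing all cytokines for the last two to four days can help, though reports are mixed and you would need your own tolerability pilot.

Here, the mice only supply the targets. Your NK cells stay in a plate, so no animal can react to them, and their activated state is part of what you want to measure.

Harvest all four cultures at the same interval after feeding, wash them into assay medium, and count viable cells. Label the targets so that you can distinguish them from effectors, then set up several effector-to-target ratios in triplicate, with rituximab or an isotype control. Include target-only wells, since dissociation itself kills some cells.

Calculate percent specific killing as 100 × (test death − spontaneous death) / (100 − spontaneous death), entering both as percentages, and compare donors across the ratios.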